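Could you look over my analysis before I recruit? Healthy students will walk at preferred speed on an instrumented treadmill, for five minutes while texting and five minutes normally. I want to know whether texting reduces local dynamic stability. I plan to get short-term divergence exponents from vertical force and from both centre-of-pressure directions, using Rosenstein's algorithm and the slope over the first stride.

Look at the curves before committing to one stride. In this kind of recording, the rapid rise ends after about 0.5–0.75 stride for vertical force and 1.5–2 strides for side-to-side centre of pressure. The fore-aft rise lasts longer still, conceivably because walkers drift along the belt. Your fit would overrun the first bend and stop before the other two. The curves also fluctuate, and their slopes depend strongly on the window.

Here is what I would do.

1. Take 150 unfiltered strides per trial and resample to 200 points per stride. Embed each signal in five dimensions, with its delay set by its first mutual information minimum. The timings I gave go with this processing.

2. For a few students in both conditions, plot mean log divergence against time in strides until every curve levels off.

3. Overlay a one-step fit, a one-stride fit and a fit over 10–90% of the curve's maximal value. The last needs a precise definition, since changing units shifts a log curve vertically. My suggestion, which you should check on your plots, is to calculate R as the maximum minus the starting value. Then fit a least-squares line between the first crossings of start + 0.1R and start + 0.9R.

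4. Lengthen and shorten the fixed windows modestly. Keep one only if it remains within the rapid rise of all three signals and the slopes hardly move.

5. If neither passes, or you want the slope across each whole rise, use the 10–90% fit. It follows each signal's rise, although I can't promise more repeatable estimates. Report your definition and the length of curve searched for the maximum.

Since I expect one stride to fail for vertical force, plan on the 10–90% fit, confirm it in the pilot, and report whether the texting effect also holds with the one-stride fit.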